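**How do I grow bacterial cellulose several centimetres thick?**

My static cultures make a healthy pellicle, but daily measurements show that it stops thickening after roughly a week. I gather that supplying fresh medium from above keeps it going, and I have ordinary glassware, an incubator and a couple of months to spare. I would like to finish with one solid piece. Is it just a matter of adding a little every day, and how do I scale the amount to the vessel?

**Best answer:** You also need to hold the first pellicle in place. A floating pellicle gets heavier as it grows, and even 1 mm of medium a day can put it under. A new one then forms at the surface, and you end up with a pile of unbonded sheets. Growing the first one into a fixed mesh prevents this.

1. Buy woven stainless steel mesh with holes about 1 mm wide. The size matters because cellulose has to grow into the holes. Fine mesh of about 0.2 mm looks easier to peel from, but the pellicle never attaches. At 2 mm it grips so hard that you lose more when harvesting.

2. Hang the mesh from the rim so it is rigid and level, and sterilise the assembly. Add inoculated medium until the meniscus meets the mesh.

3. Wait for a pellicle to form within it, then feed about 1 mm daily from above. The volume in mL is 0.1 times the internal cross-sectional area in cm², so 70 cm² takes 7 mL. Leave the mesh where it is while the cellulose builds upward.

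4. Record thickness every day. Allow time and headroom for a little less than 1 mm per day.

5. Look for liquid gaps between layers. If you see any, check the attachment first, and cut back the feed if medium continues to pool.

6. Peel off the slab, wash it and slice it from top to bottom. Visible layers are fine if they are bonded, but layers that slide apart mean it failed. A vessel fed identically without mesh will show what the anchor adds.

These settings come from one Komagataeibacter xylinus strain in Hestrin-Schramm medium near 28 °C. The mesh advice is qualitative and the feed approximate, so in other conditions try values above and below, noting attachment, separation and cellulose left behind. Whether far smaller feeds could replace mesh is unknown. Expect the dried material to be less dense than your unfed films.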